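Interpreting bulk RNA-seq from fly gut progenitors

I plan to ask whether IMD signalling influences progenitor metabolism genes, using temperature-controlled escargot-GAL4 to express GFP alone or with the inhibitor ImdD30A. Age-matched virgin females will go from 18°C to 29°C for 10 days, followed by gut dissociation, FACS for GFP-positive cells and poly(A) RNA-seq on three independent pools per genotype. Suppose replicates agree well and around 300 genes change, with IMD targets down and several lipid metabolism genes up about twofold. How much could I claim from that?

The temperature shift affects metabolism as well as releasing GAL4, but both genotypes experience it equally. GFP needs more thought, because it persists after escargot switches off and can label enteroendocrine precursors, some enteroendocrine cells and newly formed enterocytes. Shared contamination largely cancels, so the sorted mixture would have to differ by genotype. As a rough guide, doubling a transcript that is tenfold enriched in a contaminant requires that contaminant to supply an extra tenth of the RNA. An enteroendocrine shift that large would produce conspicuous increases in prospero and hormone transcripts such as Tk and AstA, and is a poor explanation for a lipid signature. Enterocytes are richer in lipid transcripts and could matter at lower levels, but would bring trypsins and other digestive genes with them. Neither shift is indicated, and both can be checked in the same reads.

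The inhibitor construct also adds a UAS target that could compete for GAL4 and dim the GFP. One additional transgene is unlikely to move many bright progenitors outside the gate, and the sort profiles would show it.

Dissociation enzymes and sorting stress the cells and expose them to peptidoglycan from gut bacteria. General stress is shared, although controls can respond to peptidoglycan more strongly, which could widen the difference in IMD targets. That would still reflect pathway inhibition, and brief, matched handling followed by chilling is a less likely source of the lipid changes than ten days of inhibition. Poly(A) selection biases both genotypes alike.

Provided the lineage markers are comparable, the result supports the claim that inhibiting IMD in escargot-positive cells alters about 300 genes in that population, lowering IMD targets and raising several lipid metabolism transcripts about twofold. IMD signalling can therefore be said to influence progenitor metabolism genes. The data would not establish direct regulation by Relish, altered lipid storage or flux, or whether the change lies in stem cells, enteroblasts or their proportions.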